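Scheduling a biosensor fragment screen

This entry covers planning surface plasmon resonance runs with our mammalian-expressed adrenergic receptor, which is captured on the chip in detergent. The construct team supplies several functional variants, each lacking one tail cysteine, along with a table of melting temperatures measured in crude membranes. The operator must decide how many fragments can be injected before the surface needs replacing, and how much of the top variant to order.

The table describes membranes, whereas the chip holds receptor in detergent, and one of those cysteines may carry palmitate. Settle the construct before calculating the schedule.

1. Purify wild type and every functional variant into running buffer with matched ligand and cholesteryl hemisuccinate. Include the low scorers, because they may recover in detergent, while an apparent winner lacking palmitate may fail.

2. Incubate near 40–42 °C, put timed samples on ice, and assay G protein activation. Rank by A(t)/A(0) after subtracting background, so that differences in starting activity cancel. Let this ranking overrule the table. Evidence for reversals is narrow, so the two may agree.

3. Look for a 238.23 Da addition to cysteine by tandem mass spectrometry of unreduced, unalkylated digests of wild type and variants. Melting temperatures cannot identify the acylated residue to preserve, and reductants can strip it.

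4. Follow reference ligand binding to the chosen variant at run temperature, because heating gives only a ranking. Divide usable surface lifetime by cycle time to obtain injections per surface, and order accordingly.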